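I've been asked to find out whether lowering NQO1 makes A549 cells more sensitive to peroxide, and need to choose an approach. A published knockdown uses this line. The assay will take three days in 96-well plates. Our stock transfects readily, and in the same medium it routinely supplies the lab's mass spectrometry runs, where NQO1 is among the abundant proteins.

Delivery is the obvious worry, but these cells take up reagents readily.

Borrowing a model from a paper can mean silencing something that is hardly there, while relative qPCR disguises the fact. KLF8 is such a case: it has a published A549 knockdown, yet its mRNA is nearly absent from the untreated line. That trap needs a scarce target, however, and mass spectrometry identifies plenty of NQO1 in our own cells under my conditions, without relying on ratios or antibodies.

Expression is established, so I have no reason to survey other lines. I'll transfect two independent siRNAs beside a non-targeting control, confirm protein loss, and run the peroxide series, with the usual rescue if sensitivity changes.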